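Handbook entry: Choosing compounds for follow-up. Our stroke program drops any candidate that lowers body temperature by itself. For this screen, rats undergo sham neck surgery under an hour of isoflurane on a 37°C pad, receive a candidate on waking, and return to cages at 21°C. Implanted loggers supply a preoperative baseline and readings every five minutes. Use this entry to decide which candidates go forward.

The usual rule rejects any candidate followed by a fall from baseline, but that blames compounds for cooling caused by anesthesia.

1. Expect even vehicle rats to reach roughly 34.5°C about 45 minutes after waking, because thermoregulation stays impaired after isoflurane clears.
2. Run vehicle controls alongside, since the dip's size varies between preparations.
3. Keep cages half over a 37°C mat for about six hours, so that recovery cooling does not obscure drug effects.
4. Confirm that controls stayed warm, then reject candidates on lower minima or longer time below 36°C than vehicle.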